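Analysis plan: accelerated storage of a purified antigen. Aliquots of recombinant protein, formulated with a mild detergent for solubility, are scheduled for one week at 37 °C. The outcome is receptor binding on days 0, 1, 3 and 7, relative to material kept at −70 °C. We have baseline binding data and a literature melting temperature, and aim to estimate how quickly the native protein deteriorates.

Falling binding curves arise both from gradual ageing and from protein that unfolds as soon as it is warmed. A literature melting temperature (Tm) cannot exclude the latter, because detergent can move it. Wild-type SARS-CoV-2 receptor-binding domain on a trimeric scaffold melts around 49 °C without detergent but around 37 °C in 0.75% CHAPS, where it needs a hold near 25 °C. CHAPS is the probable cause, although unproven, and other proteins shift in either direction. The scheduled temperature is therefore provisional.

We will first record tryptophan fluorescence from 20 to 95 °C in the final formulation and a matched detergent-free control. Tm will be the steepest point of the first transition in barycentric mean wavelength. The incubator will be set 10–12 °C below the formulation's Tm, or cooler if the curve has already left its baseline there.

An early binding loss will prompt a cooler repeat. Neither retained binding nor absence of aggregates will count as proof of continuous folding, since cooled samples can refold and aggregates can appear late.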